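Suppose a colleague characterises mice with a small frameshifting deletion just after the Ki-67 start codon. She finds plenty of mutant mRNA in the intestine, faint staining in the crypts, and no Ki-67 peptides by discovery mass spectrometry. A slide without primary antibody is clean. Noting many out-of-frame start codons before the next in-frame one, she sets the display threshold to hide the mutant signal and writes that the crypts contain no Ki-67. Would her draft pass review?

It should go back for revision, chiefly because the threshold assumes the answer. Mutants of this kind can retain a little real Ki-67, and residual signal occurs in mouse intestine. Its dependence on the surviving transcript is established in a fibroblast line. Translation might start downstream, or an unusual start or alternative transcript might bypass the edit.

Her supporting arguments do not close the question. Protein can remain despite the intervening start codons and the lack of peptides. The clean slide says nothing about whether the primary antibody cross-reacts, so the crypt signal is unresolved.

She should restore that signal, confirm that the antibody binds downstream of the edit, and subtract only independently measured background. To claim absence, she needs an independent null with its locus, protein and lack of transcript verified. Wild-type, mutant and null sections should be stained together and imaged identically. Mutant signal that matches the null is background, while an excess indicates residual protein.

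Until she has that comparison, she should describe the crypts as strongly depleted of Ki-67.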